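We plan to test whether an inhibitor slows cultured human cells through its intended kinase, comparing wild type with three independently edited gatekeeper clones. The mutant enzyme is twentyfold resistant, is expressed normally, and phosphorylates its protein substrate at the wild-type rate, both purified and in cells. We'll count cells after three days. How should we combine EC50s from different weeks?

Clonal oddities are the usual worry, but three independent clones should expose those. A subtler issue is that cell counts don't reveal which route supports growth after a component is altered. When a gatekeeper substitution weakens a kinase, cells can apparently shift their dependence to another, and a drug that hits both may show no resistance. That requires a shortfall to make up, and your mutant phosphorylates its substrate normally.

The ordinary comparison will therefore do. Run full curves for all lines together each week, and divide each clone's EC50 by that week's wild-type value. Average the log ratios across weeks and report confidence intervals. Ratios clearly above one support on-target action.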